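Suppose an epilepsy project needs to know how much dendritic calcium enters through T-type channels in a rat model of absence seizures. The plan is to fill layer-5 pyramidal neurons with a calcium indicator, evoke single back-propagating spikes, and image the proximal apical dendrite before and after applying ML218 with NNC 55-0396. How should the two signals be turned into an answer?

The natural first move is to calculate f = (before − after)/before and call it the T-type share. To see what that assumes, write the signal as T(V) + R(V), the influx through T-type and remaining channels during a spike of waveform V. Complete, selective block leaves R(V′), where V′ is the spike in the drugs. Therefore:

before − after = T(V) + [R(V) − R(V′)].

An unchanged spike makes the bracket zero. In proximal apical dendrites of young mouse layer-5 neurons, however, this drug pair lowers the spike's peak while removing about a third of the calcium signal. The bracket's size there is unknown. A smaller spike might open fewer other channels, yet most of the loss could still be T-type influx.

Blocker effects on dendritic spikes vary between labs and preparations, so measure V and V′ in these rats. Image voltage at the calcium site and compare height and width, alongside vehicle controls.

Give the project f as a drug-sensitive fraction, and call it an approximate T-type share only if calcium falls, the block is selective and the waveforms match.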